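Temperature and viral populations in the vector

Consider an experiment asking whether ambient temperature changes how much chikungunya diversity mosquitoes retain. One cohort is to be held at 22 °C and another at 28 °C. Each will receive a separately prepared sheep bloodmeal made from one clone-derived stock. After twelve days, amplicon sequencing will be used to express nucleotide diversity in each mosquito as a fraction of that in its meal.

These fractions are comparable only if their denominators are sound. Identically formulated batches of chikungunya in heparinized sheep blood can differ three- to fourfold in measured nucleotide diversity, with an excess of rare G>U calls in the higher batch. This occurs even in libraries made without acoustic shearing. If only one cohort's meal is affected, that cohort will appear to retain about a third or a quarter as much, even if temperature does nothing.

The meals must therefore be examined before any ratio is formed. Reduce both meals and their co-sequenced mosquitoes to the same depth, calculate a frequency for each of the twelve possible substitutions, and compare the profiles. Agreement in Shannon entropy is no substitute, because the excess barely moves that measure.

Uniformly low G>U supports using each cohort's own unfiltered meal. Prominent G>U in one meal makes that denominator suspect. Borrowing the other meal is then a reasonable, though untested, response, since both came from one stock. In that case, calculate both cohorts' ratios against the unaffected meal and state the substitution.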